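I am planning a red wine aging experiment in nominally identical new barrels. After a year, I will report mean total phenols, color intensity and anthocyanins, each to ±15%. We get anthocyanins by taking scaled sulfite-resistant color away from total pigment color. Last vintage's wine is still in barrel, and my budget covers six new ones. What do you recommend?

Assay last vintage's barrels individually, comparing your anthocyanin method with liquid chromatography or the pH-differential assay. Polymerization shrinks the remainder your method relies on, so its coefficient of variation (CV) can reach 30–50% while phenols and color stay near 3%. Six barrels would then give roughly ±40%. The alternatives may achieve 3–10%, but that advantage is unexplained and weakly established.

For each assay, solve n = (t × CV/15)², using the 95% t value with n − 1 degrees of freedom. Expect about 26 barrels at 37%, or five at 10%.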